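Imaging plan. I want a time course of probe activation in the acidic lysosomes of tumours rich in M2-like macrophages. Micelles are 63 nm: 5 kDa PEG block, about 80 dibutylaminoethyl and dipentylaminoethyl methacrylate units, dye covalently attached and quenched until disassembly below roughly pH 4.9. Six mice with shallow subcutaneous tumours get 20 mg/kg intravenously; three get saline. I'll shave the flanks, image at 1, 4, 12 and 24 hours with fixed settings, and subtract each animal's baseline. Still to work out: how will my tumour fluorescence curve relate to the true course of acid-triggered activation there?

The tertiary amines are uncharged at blood pH, keeping the micelles assembled and the dye quenched. Below about pH 4.9 they protonate, the chains separate and fluorescence rises sharply. Blood, tumour interstitium and early endosomes all sit well above that threshold, so bright signal requires arrival in strongly acidic lysosomes. Covalent attachment prevents dye from simply leaching out and lighting up elsewhere.

Could tissue absorption distort the curve? It will reduce the signal, but these tumours are shallow and their depth will barely change in 24 hours. With consistent positioning and fixed, unsaturated settings, each mouse loses roughly the same fraction at every time point. Baseline subtraction removes autofluorescence, and the saline mice will reveal any drift.

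The curve should therefore follow the amount of activated probe in the tumour reasonably faithfully, in relative units. I expect little signal at 1 hour, then a rise as micelles accumulate and reach lysosomes, probably with the highest readings at 12–24 hours. I'll plot each mouse separately alongside the group mean.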